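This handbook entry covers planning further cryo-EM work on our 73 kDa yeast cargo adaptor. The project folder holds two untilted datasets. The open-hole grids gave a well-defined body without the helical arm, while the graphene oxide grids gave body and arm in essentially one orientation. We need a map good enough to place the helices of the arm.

1. Process the graphene oxide set separately, so that you can recognize the arm in comparable open-hole views.
2. Restore all open-hole picks. An armless map describes the majority, and intact adaptors may be among the rejects.
3. Remove the large armless classes and rerun 2D classification with more classes. This matters most, because it lets rare views form their own averages. Repeat until no new complete views appear.
4. Keep classes with an arm and secondary structure, however small. Do not substitute 3D classification, which can leave the populations mixed.
5. Record the intact fraction and orientations, since this procedure has not been widely validated.
6. If the angles complement those on graphene oxide, pool the intact particles, remove duplicates and refine. Check directional resolution and the predicted helix count. Select more strictly if the arm fades.
7. If useful views are present but scarce, collect more untilted movies in the thinnest populated ice, where contrast is best.
8. If the gaps persist, pilot a 30–35° tilt. It comes last because it costs signal and its benefit varies.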